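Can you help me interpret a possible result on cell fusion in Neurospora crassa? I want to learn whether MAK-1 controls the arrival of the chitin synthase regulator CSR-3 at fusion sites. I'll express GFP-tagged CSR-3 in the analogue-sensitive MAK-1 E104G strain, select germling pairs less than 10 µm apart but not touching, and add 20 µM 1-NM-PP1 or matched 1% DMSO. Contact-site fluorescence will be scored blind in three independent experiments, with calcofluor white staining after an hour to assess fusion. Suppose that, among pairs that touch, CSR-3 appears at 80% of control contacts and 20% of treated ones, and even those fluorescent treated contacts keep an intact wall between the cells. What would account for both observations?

After two germlings touch, they have to recognise the contact, stop extending, assemble the fusion machinery and open the wall between them. Your fluorescence score reports the arrival of one component, whereas calcofluor reports whether the wall was opened, so the two need not agree.

One concern is that 1-NM-PP1 acts on something other than MAK-1. Its bulky group fits the pocket opened by the gatekeeper substitution and is excluded by most natural kinases. Some off-target activity is possible at 20 µM, but it would have to remove three quarters of recruitment and block wall opening to explain your result. That is much less likely than inhibition of the sensitised kinase, which is already required for fusion. Giving the same dose to your reporter strain with wild-type MAK-1 would check this.

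Another concern is that treated pairs simply meet late or by accident. Scoring only pairs that touch removes failure to meet as an explanation, and a gap under 10 µm should leave much of the hour for fusion. Delay could account for a few intact walls, but hardly all of them. Impaired recognition at contact remains possible, although that would itself be a route by which MAK-1 controls recruitment.

The likeliest account is that MAK-1 activity is needed both for efficient CSR-3 recruitment or retention and for other steps that open the wall. The remaining 20% could reflect residual kinase activity, signalling already under way when you added the drug, or a weaker independent route. Those contacts gather visible CSR-3 but lack the sustained MAK-1 activity needed to finish fusion. This fits a chitin synthase regulator, which is more likely to build or secure wall around the pore than to dissolve it. You could conclude that CSR-3 accumulation largely depends on MAK-1 and is insufficient for fusion when MAK-1 is inhibited, without implying direct phosphorylation or that missing CSR-3 causes the block.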